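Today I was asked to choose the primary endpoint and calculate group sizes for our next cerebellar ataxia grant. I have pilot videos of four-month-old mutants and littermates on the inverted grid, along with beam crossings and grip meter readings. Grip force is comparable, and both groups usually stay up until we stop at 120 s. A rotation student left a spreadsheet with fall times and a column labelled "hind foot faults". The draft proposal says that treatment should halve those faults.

Before calculating anything, I need to know what went into that column. If it includes every moment of hanging by the forelimbs, halving it could mean making the mice worse. Capable mice give up hindlimb support as they climb, whereas strong but ataxic mice tend to stay attached and pause. Fall time is a poor fallback because both groups sit near the ceiling.

First, I will get the videos coded for a blinded scorer. Hindpaws coming away while the forepaws hold will count as a hindlimb release, provisionally a favourable sign and never part of a fault total. Clear missed grasps and grip loss leading directly to a fall will be tallied apart. Forelimb releases get another column, with no expected direction.

Second, the scorer will count motionless episodes and add up their length, with higher values read as worse. A typical pause can be shorter than 3 s, so we will try a 1 s minimum on a few coded clips and then lock the threshold.

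Third, I will record latency and the number reaching 120 s. Raw counts will do if hanging times are similar. Otherwise I will divide counts and immobile time by seconds spent hanging.

Fourth, I will check each measure against beam slips and crossing time using Spearman correlations, one genotype at a time, since pooling could create an association from the group difference alone. If releases go with bad crossings or early falls, they may be failures after all. This interpretation rests on little evidence, and releases have not been shown to be voluntary.

Only then will I choose the endpoint and base group sizes on its variability and the smallest worthwhile improvement. If the checks agree, the proposal should predict more releases or less immobility with treatment. I will keep the beam as well, because grid scores cannot distinguish ataxia from fatigue or reduced exploration.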